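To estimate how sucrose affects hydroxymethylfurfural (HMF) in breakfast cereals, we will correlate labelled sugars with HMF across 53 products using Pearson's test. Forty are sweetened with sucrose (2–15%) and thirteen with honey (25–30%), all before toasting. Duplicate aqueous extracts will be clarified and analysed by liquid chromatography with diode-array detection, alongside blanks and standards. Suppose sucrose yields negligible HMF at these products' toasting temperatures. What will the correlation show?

The pooled correlation will probably be positive and significant, but it will reflect honey and will not measure an effect of sucrose.

Honey consists mainly of free fructose and glucose. Fructose in particular dehydrates to HMF on heating much more readily than intact sucrose does, and honey also brings acidity and some preformed HMF. Since it is added before toasting, the thirteen honey cereals should contain more HMF on average. They are also the thirteen highest in sugar, at 25–30% against 2–15%, with no overlap. The data will therefore form two clusters, and Pearson's test will largely measure the gap between them.

This is ample to mislead. With 53 products, a coefficient of only about 0.27 reaches significance at the 5% level. As a rough illustration, if honey raised mean HMF by twice the standard deviation within groups, the pooled coefficient would be near 0.6 with no contribution from sucrose. Duplicates, blanks and standards cannot remove this, because the HMF is really there.

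We will therefore plot the products by sweetener and estimate the slope, with its confidence interval, from the forty sucrose cereals alone. Under the stated assumption it should be near zero, with scatter from grain type and toasting conditions. The honey cereals will be reported separately. A causal estimate would require toasting one base recipe with graded amounts of sucrose.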